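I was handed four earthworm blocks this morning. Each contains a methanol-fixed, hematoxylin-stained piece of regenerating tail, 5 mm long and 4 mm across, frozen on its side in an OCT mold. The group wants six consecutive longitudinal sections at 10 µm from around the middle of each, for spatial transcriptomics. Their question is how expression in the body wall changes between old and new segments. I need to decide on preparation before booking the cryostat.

Ordinarily I would mount the block and square its face, and the weakness of that is that the tissue inside may not be parallel to the face. With a threadlike worm, a degree or two can eliminate every full-length section. If I needed a whole series from something that fine, I would re-embed it on OCT that I had first planed on the chuck.

These pieces are 4 mm across, though. The depth lost to tilt is length times the tangent of the angle, so two degrees over 5 mm costs about 175 µm. That leaves (4,000 − 175)/10, or roughly 380 full-length sections, and I need six near the center. Digging the tissue out would gain me almost nothing.

I will use the blocks as they are. I will mount each one, let it equilibrate, align the face and trim toward the middle. Once a test section shows both old and new segments with intact body wall, I will collect the six. A normal booking will do.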